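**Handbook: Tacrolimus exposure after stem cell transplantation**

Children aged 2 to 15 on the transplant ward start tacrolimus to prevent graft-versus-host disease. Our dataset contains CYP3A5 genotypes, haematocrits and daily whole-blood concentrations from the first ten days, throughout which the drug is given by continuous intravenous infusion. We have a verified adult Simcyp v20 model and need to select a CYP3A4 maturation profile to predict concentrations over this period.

1. Run the model once with hepatic Salem and once with hepatic Upreti, accepting the accompanying intestinal settings. Those settings do differ, as Salem brings a maturing gut curve and Upreti brings none. For swallowed tacrolimus, which loses roughly four fifths of the absorbed dose in the gut wall, they would need testing as their own factor. Every dose here enters a vein, so the ordinary comparison is a fair test of the liver.
2. Match ages, genotypes, haematocrits and infusion histories to the patients, and hold CYP3A5 ontogeny constant. This keeps other differences out of the comparison.
3. Divide each predicted concentration by its observed value to get FE, then calculate 10^mean(|log10 FE|). This stops high and low errors from cancelling. Values up to 2 are acceptable, and values up to 1.25 are good.
4. Regress FE on age and adopt the profile with low error and little slope. Findings vary among centres, so the ward's own measurements should confirm which profile suits the infusion period.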